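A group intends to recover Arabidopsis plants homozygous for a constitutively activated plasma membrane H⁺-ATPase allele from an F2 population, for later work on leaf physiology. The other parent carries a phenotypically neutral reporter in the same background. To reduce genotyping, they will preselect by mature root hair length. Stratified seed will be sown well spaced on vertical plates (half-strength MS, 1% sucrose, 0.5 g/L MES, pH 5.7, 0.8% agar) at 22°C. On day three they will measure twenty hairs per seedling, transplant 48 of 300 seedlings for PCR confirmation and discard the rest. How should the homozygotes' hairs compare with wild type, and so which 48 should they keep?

The tempting argument is that a more active pump acidifies the wall, acid loosens the wall, and the homozygotes therefore grow the longest hairs. That reasoning best fits cells that expand along their whole length. A root hair grows only at its tip, where surface pH oscillates, with acidic phases allowing expansion and alkaline phases helping the new wall to stiffen. A pump that cannot be turned down differs from wild type in regulation as well as strength. Mature length depends on how long the tip keeps growing, and sustained acidification risks making it stall or burst early. I would therefore expect shorter hairs, although that is a mechanistic prediction and the size of the effect is uncertain.

Could the medium hide the difference? The MES is only about 2.5 mM, which steadies the bulk agar but is unlikely to clamp pH right at a pumping membrane. The reporter is neutral and the background is shared, so neither should create a competing length class, and generous spacing limits effects from neighbours. Developmental age is harder to dismiss, since on day three a late germinator may have few finished hairs and look short for that reason. Stratification and measuring only mature hairs reduce that risk. Heterozygotes are the larger complication, because an activated allele is likely to be at least partly dominant, and they will outnumber homozygotes two to one. Twenty hairs per seedling will sharpen each mean but cannot separate genotypes that truly overlap.

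About 75 of the 300 should be homozygous, and a random 48 would contain about twelve. Choosing the wrong tail could yield almost none, and discarding the remainder would make that mistake irreversible.

They should transplant the 48 with the shortest mature hairs and keep the other seedlings on their plates until the PCR is read. If it yields enough homozygotes for the leaf work, the rest can go. If it does not, they should abandon hair length and genotype the reserves until they have enough.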